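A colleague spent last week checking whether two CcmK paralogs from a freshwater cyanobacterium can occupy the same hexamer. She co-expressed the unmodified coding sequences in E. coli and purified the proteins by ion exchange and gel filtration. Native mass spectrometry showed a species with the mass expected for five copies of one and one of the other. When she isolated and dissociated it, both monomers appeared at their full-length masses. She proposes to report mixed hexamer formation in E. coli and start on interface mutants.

Her conclusion is sound, and she can proceed with the same construct. Shell-protein mixing can be underreported when detection relies on terminal tags, because a tagged bait may be degraded or two tags at the same end may give a weak signal. Her proteins carry no tags, so there are no tag positions to screen. Releasing both intact monomers from one isolated species directly supports a shared hexamer. She should process the mutants beside wild type and keep her claim as worded, since incorporation into native shells remains untested.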